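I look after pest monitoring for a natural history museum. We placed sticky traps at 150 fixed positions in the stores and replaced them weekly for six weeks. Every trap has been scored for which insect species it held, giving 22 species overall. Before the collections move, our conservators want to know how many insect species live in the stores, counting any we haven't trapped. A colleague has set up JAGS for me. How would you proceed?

Treat positions as sites and weeks as visits in a data-augmented occupancy model. Append empty records for untrapped species and total the inclusion indicators to obtain N. Choose Beta(0.001, 1) for inclusion and normal priors with SD 2.25 for logit-scale community means.

Before interpreting R-hat, use an initial fit to average [1 − ψ(1 − (1 − p)^6)]^150 over species' occupancy ψ and weekly detection p. This gives the expected untrapped share.

A share close to zero is where R-hat for N behaves worst, from above 1.5 to infinite, because the indicators scarcely move. Running longer may achieve little. Start them from contrasting values, follow N in each chain and verify the hyperparameters independently. Tell the conservators if chains remain stuck.

A share over roughly 15–20% usually brings smoother mixing, but an imprecise and often exaggerated count. Take it only as a warning of possible further species.

Add empty records until fewer than 1% of draws occupy the uppermost tenth between the lowest sampled N and the ceiling. Check sensitivity to priors, predictors such as humidity, and the low-detectability tail. Insects that stay inside specimens could still escape notice entirely.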